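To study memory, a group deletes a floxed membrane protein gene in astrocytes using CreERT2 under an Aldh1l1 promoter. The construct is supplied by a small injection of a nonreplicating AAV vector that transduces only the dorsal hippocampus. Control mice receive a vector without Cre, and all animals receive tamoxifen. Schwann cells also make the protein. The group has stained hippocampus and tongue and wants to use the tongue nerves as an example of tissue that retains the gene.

Question 1. Under what circumstances would Aldh1l1-driven deletion be expected to weaken staining in these nerves?

Answer. It would be expected in the inherited Aldh1l1-CreERT2 line, where every cell carries the construct. Tongue Schwann cells can express Aldh1l1, and induction in that line can reduce a floxed protein in tongue nerves. The size of the loss has to be measured for each target.

Question 2. Does that concern apply to this group's animals?

Answer. It does not. The construct is present only in the injected hippocampus. Tamoxifen reaches the tongue, but the Schwann cells there contain no CreERT2, whatever their own Aldh1l1 expression. The nerves retain the gene and can serve the intended purpose.

Question 3. How should the images be analyzed?

Answer. The ordinary comparison is sufficient. Define astrocytes and nerve glia with independent markers, measure target intensity under matched imaging conditions, and subtract background. Calculate a single mean for each tissue in each mouse, then compare the two vector groups. Expect loss in transduced hippocampal astrocytes and similar staining in tongue.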